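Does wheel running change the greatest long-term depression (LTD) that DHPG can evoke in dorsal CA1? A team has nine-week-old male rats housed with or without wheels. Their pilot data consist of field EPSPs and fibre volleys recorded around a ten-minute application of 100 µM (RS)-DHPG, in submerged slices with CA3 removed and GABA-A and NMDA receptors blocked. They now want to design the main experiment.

The design follows from how drug concentration becomes a measured depression.

1. LTD rises towards a limit, described by L = Lmax × C^h / (K^h + C^h). Here C is concentration, K is the EC50 and h is the Hill slope. The team's question concerns Lmax.

2. When C equals K, L is half of Lmax, whatever h is. Dorsal K is near 120 µM, so the pilot concentration reveals only about half the limit, despite nearly saturating receptor assays. Running could change that response just by shifting K.

3. Reaching a fraction f of the limit requires C = K × [f / (1 − f)]^(1/h). If h were 1, reaching 90% would take nine times K, or about 1 mM. Doubling to 200 µM would reach only about 60%.

4. The value of K is not firmly established, so the team should bracket it. Separate slices from each group receive vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM. The last concentration checks the plateau.

5. These amounts affect preparation. A 10 mM aqueous stock would dilute the saline by 10% at 1 mM. Instead, dissolve 3.7 mg freshly in 20 mL of saline, or 11 mg for 3 mM, and check the pH.

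6. Position and cutting method also affect LTD, so cut identically and keep only the first four or so complete dorsal slices.

7. EPSPs depend on how many fibres fire. Stimulate at one to ten times threshold and regress EPSP slope on fibre volley amplitude, before treatment and 40 minutes afterwards. Then L = 100 × (1 − gradient after / gradient before).

8. Fit each group with h free, and compare Lmax and K separately by extra sum-of-squares F tests. Accept Lmax only if it is well constrained and 1 and 3 mM give similar depression.

9. Millimolar DHPG might act elsewhere, so verify that fibre volleys hold steady and that blocking both mGlu1 and mGlu5 prevents the effect.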